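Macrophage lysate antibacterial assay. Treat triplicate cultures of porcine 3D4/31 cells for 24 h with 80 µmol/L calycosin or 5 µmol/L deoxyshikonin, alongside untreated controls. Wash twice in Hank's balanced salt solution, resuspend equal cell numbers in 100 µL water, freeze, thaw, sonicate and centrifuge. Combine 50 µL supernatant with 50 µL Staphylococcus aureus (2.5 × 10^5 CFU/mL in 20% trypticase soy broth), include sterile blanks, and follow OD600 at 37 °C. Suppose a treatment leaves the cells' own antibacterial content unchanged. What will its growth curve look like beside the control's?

Let's follow what reaches the bacteria. Water, freezing and sonication release the cell contents equally in every group. Residual Hank's solution adds a little salt, and the lysate adds nutrients to the final 10% broth, but equal cell numbers should match those effects.

The compounds are what differ, and washing won't remove everything inside cells. If we assume a million cells, we have roughly 2 µL of cell volume ending up in the equivalent of 200 µL, a hundredfold dilution. Without accumulation, that leaves about 0.8 µmol/L calycosin or 0.05 µmol/L deoxyshikonin. Calycosin is only weakly antibacterial, so we can dismiss it.

Deoxyshikonin deserves more thought because it is lipophilic and this family of quinones inhibits staphylococci, at roughly tens of micromolar. We would need accumulation of several hundredfold to approach that, with the compound remaining free and active. Yet the properties that retain it also tie it to membranes and proteins, some of which we spin out. Meaningful inhibition is therefore unlikely. Its red colour should likewise contribute negligibly at OD600.

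Any penicillin or streptomycin in the culture medium could also carry over. Two washes should remove most of it, and the remainder would be shared by the controls, though antibiotic-free medium is preferable.

So we expect the treated curve to lie essentially on top of the untreated control's, with the same lag, slope and plateau, while the sterile blanks stay flat.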